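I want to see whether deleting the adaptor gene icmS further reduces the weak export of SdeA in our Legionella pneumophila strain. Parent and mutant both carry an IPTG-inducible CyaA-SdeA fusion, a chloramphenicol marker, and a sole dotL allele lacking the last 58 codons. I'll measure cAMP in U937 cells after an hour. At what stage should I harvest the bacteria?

Whenever you delete one component, ask whether others depend on it, because their loss would be added to the effect you're measuring. Ordinarily, ΔicmS cells degrade the exporter's coupling protein, DotL, as stationary phase begins. Even adaptor-independent export then falls, so such comparisons need a late exponential harvest.

That problem requires a DotL that becomes unstable without IcmS. The version missing its last 58 residues stays stable, and both your strains have it, so this gives you no reason to harvest early.

Use conventional motile, post-exponential cultures. Induce to comparable fusion levels, collect both strains at the same stage, wash them, and spin equal numbers onto the cells.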